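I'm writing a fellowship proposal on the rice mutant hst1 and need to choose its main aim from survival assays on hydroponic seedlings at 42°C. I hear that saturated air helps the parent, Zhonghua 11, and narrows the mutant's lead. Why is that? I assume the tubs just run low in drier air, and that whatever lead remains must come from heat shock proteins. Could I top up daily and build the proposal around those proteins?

Topping up won't remove the effect. Shoots lose water at 65% humidity even with roots in replenished solution, and that loss contributes to death. Warming from 28°C to 42°C at that humidity more than doubles the vapor pressure deficit. The mutant conserves water, so saturated air takes away part of its advantage. The reason for the remainder is less certain, with faster heat shock protein induction one possibility.

For your preliminary data, heat ten-day-old seedlings of both lines for three and four days at 65% and 100% humidity. Replenish 4.5 liters of solution daily, log leaf and solution temperatures, and count survivors ten days later. Extend the exposure if both lines approach full survival, which would narrow the gap by itself.

Track relative water content through 36 hours as 100 × (fresh − dry weight)/(turgid − dry weight), soaking leaves overnight to make them turgid.

Make water conservation your first aim, and make the second a test of whether heat shock proteins explain the lead in saturated air.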